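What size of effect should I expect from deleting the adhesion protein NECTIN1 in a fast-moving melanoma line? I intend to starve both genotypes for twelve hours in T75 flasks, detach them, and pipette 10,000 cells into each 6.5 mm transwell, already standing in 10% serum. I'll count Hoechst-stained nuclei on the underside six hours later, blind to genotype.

Probably little or none, because you would be measuring in separated cells a property that belongs to connected ones. Simplifying a system can remove the very thing that distinguishes two samples. People who compare fluorescent calcium sensors face this when their buffer omits the magnesium found in cytoplasm: variants that perform very differently in cells can look much the same.

Your missing ingredient is contact, and you lose it twice. Detachment dismantles the junctions, and 10,000 cells are too scattered to rebuild many. Wild-type migration rises to roughly the knockout level, inviting the conclusion that NECTIN1 imposes no restraint.

To see that restraint, you need both a dense layer and time for it to join up. Raise the number to about 40,000, and move your twelve-hour starvation from the flask onto the insert, with medium free of serum, insulin and IGF1 on both sides. Start the six-hour clock when you transfer the insert into serum. Knockouts should then outnumber controls, by a margin you'll have to measure for your line. If they don't, verify junctions in the controls by α-catenin staining before believing it.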